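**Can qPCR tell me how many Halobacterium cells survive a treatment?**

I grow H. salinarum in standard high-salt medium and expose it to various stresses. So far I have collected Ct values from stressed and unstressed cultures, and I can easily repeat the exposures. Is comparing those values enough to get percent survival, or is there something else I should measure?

That comparison would count dead cells as survivors, because their DNA still amplifies. Even propidium monoazide (PMA), the usual remedy, leaves a few percent background in brine. Salt interferes, and the S-layer seems to as well.

Avoid simply watering down the medium, which can pop live cells. Move them into 2 M NaCl with 15% sucrose and 25 mM KCl, and allow ten minutes with 5 mM EDTA. Live rods should turn into spheres that still exclude dye.

Split the sample and put 50 µM PMA in one tube. Give both ten dark minutes, followed by 40 minutes on ice under 470 nm LEDs. Lyse in nine volumes of water and amplify roughly 580 bp.

**You need both the EDTA and the long product.** Dead cells should then shift over ten cycles, versus around six without EDTA or three with 100 bp.

Subtract the live control's dye-induced Ct shift from your sample's to get x. The membrane-intact fraction is about 2^−x. Support comes from just one strain, so run heat-killed controls and compare with plates spread before the buffer change.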